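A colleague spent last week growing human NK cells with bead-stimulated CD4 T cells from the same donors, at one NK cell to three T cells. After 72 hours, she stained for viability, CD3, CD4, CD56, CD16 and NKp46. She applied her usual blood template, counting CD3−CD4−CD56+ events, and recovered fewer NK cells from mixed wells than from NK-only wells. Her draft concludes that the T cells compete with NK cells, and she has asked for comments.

NK cells can acquire CD3 from activated T cells during contact, and can also stain dimly for CD4. Her template may therefore discard up to a third or more of them, only in mixed wells, and probably those that received help.

She should regate live singlets as CD56+ with NKp46 or CD16, keeping CD3-dim and CD4-dim events and rejecting those as bright as neighbouring T cells. Competition is worth discussing only if the deficit survives recounting every condition this way. Next time, she should dye-label the NK cells before mixing.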